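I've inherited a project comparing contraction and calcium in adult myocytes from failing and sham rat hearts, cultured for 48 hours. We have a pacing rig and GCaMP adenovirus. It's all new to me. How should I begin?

Begin by practising on healthy rats, since isolation quality decides almost everything.

1. Learn Langendorff collagenase isolation from someone experienced, aiming for at least 70% quiescent rods after gradual calcium reintroduction.
2. Plate on laminin in serum-free M199 with creatine, carnitine and taurine.
3. Try virus at MOIs of 10, 30 and 100, keeping the lowest that works at 48 hours.
4. Pace at 1 Hz and 37 °C in Tyrode's with 1 to 1.8 mM calcium, recording shortening and fluorescence from 10 to 15 cells per heart and condition.
5. Compare roughly six hearts per group, blinded, with the animal as your replicate.

Measure the contraction deficit in uninfected cells, because GCaMP buffers calcium and could weaken sham cells while helping failing ones. That's uncertain over 48 hours, so check against dose-matched control virus in both groups.

Include fresh cells, because culture erodes T-tubules. If failing cells survive poorly, GCaMP changes the deficit, or you need diastolic calcium, use Fura-2 on fresh cells.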